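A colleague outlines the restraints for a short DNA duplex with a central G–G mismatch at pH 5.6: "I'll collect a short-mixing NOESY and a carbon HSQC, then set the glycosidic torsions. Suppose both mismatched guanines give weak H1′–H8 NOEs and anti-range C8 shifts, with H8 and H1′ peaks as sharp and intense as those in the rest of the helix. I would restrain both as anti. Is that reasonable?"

An H1′–H8 NOE arises from cross-relaxation between a sugar proton and a base proton, and it falls steeply with distance. The two are close in a syn guanine and farther apart in an anti one, so anti normally gives a weak cross-peak.

That reading becomes unreliable when the resonances are broadened. This can happen at symmetrically flanked G–G mismatches in short duplexes at pH 5.4, probably through exchange between two Hoogsteen orientations. A syn contact can then be faint enough to overlook.

In the case you describe, however, both guanines have sharp H8 and H1′ peaks at full intensity. No signal is being lost to broadening, so the weak NOEs mean mainly anti, and the C8 shifts independently agree. You would have no reason to add a temperature series or buy a methylated strand for this assignment.

The plan is sound as written. Calibrate the cross-peaks in your normal way, apply your standard anti torsion ranges to both residues, and calculate the anti–anti model.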